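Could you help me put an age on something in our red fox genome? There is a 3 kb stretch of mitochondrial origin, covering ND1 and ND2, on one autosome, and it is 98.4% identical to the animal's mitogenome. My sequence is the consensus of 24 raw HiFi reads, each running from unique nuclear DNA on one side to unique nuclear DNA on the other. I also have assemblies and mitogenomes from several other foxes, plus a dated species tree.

You can go straight to dating. A close match needs extra checking when it comes from an assembly in which reads from the organelle may have overwritten the nuclear copy. Every read behind your consensus spans both nuclear flanks, so those bases belong to the locus and nothing needs rebuilding.

Start by aligning the insert with your fox mitogenomes, using blocks longer than 150 bp and no control region sequence. Infer the mitogenome of their common ancestor and take its age, T, from your tree. List the positions that changed between that ancestor and today's red fox. If your insert carries today's base at a fraction f of them, its age is (1 − f) × T. This suits an insertion under about 10 million years old, as yours appears to be.

Then look up the site in the other foxes, ideally in several individuals. Carriers suggest a minimum age, and cleanly joined flanks suggest a maximum. See whether those limits and the insert's branch in a mitochondrial tree fit your figure, and quote an interval.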